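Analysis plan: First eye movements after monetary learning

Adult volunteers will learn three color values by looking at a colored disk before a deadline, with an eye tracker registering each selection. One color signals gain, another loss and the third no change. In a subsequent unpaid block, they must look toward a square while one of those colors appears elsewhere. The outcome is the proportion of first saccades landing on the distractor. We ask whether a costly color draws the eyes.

Only successful fixations will carry consequences, because charging more for failures would reward looking at the loss color. Loss fixations will yield −10¢ (80%) or +10¢ (20%), gain fixations the reverse, and neutral fixations nothing. All misdirected or late saccades will score zero. We expect looking largely to continue, and will verify this during piloting. Each trial will use the color with the fewest successful fixations, keeping selection history matched. We will compare loss with neutral and gain distractors, then probe deliberate withholding by testing whether capture differs in volunteers who attribute their earnings to color.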